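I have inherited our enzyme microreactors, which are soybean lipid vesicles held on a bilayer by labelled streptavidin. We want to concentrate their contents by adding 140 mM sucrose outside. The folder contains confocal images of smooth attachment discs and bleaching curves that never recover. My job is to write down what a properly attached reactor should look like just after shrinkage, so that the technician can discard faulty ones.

My first thought was to require a smooth disc, since the anchors seem frozen. But those curves only tell me that thermal motion cannot shift them. Shrinkage can open water blisters under a reactor, and the stretched anchors then feel a much stronger push toward places where the membranes remain close. They can slide away still bound, so my rule could discard good reactors.

Will blisters open? The pressure jump must exceed about c√(k·kBT), with c the bond density, k the stiffness and kBT the thermal energy. For similar neutravidin bonds, 140 mM is ample, so I should allow for dark holes covering up to roughly half the disc. The disc should widen, with little brightening between holes. If our anchors are crowded, the holes should be small and near the edge.

I will base acceptance on holes matching lipid domes and on summed, background-subtracted streptavidin signal holding steady after bleaching correction. That conservation rests on few observations, so I need to film our own reactors from the first seconds before adopting the rule.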